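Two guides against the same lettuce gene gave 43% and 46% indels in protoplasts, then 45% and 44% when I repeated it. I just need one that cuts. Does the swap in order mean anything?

No, the swap means nothing. The guides average 44% and 45%, and differences of a few points are ordinary variation from transfection and measurement. Both cut well, and you don't need another repeat.

Pick whichever has fewer close matches elsewhere in the genome or, for a knockout, gives more frameshifts in an early exon shared by all transcripts. If they tie, take the one that's easier to genotype and keep the other as a backup.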